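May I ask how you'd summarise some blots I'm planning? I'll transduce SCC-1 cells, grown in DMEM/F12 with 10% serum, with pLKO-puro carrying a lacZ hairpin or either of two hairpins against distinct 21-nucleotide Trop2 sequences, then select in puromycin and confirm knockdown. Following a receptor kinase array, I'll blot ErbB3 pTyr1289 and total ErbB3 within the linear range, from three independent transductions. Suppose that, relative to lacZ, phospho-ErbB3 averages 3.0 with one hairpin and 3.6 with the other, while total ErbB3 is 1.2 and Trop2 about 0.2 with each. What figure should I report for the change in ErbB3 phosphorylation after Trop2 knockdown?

The first thing I notice is that total ErbB3 has risen a little too, to 1.2, so some of the extra phospho signal simply reflects more receptor. To get phosphorylation per receptor, I'd divide one by the other. That gives 3.0/1.2 = 2.5 for the first hairpin and 3.6/1.2 = 3.0 for the second. Since you'll be within the linear range, those ratios are meaningful, and receptor abundance explains only a small part of the rise.

With hairpins, I also ask whether silencing some partly matching transcript could be responsible. But yours target distinct sequences, so their unintended targets should be largely different. Each would have to hit something that happens to raise ErbB3 phosphorylation, and by a similar amount. Both reduce Trop2 by about 80%, both give much the same response, and the lacZ hairpin covers transduction, selection and general hairpin expression. Trop2 loss is by far the simpler explanation, and I'm comfortable with it.

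For the summary, calculate the phospho-to-total ratio within each transduction, relative to its own lacZ control, and then show the three values with their mean and spread for each hairpin. The means may differ slightly from the ratios of averages I've just worked out. Keep the hairpins separate on the graph, because their agreement is part of your evidence.

I'd report that knocking down Trop2 by about 80% increased ErbB3 Tyr1289 phosphorylation, normalised to total ErbB3, by 2.5-fold and 3.0-fold with two independent hairpins. If you need a single phrase, say about 2.5- to 3-fold.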